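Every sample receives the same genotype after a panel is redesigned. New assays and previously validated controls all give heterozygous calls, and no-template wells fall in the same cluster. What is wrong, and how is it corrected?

The no-template wells show that the signal isn't coming from your samples. My best bet is that the reactions failed and the software is calling background fluorescence heterozygous. Since validated controls also fail, look for something shared, starting by comparing raw intensities with a good run on the same axes.

- If everything is dim, check for an omitted or degraded reagent, a dilution error, or incorrect cycling or dye settings. Repeat with fresh mix and the validated program, label the blanks in the software, and set a minimum signal threshold.
- If everything is bright, suspect amplicon or mixed DNA in a common reagent. Replace the water, buffer, master mix and working assays, clean with 10% bleach, and set up away from PCR products.
- If bright blanks persist and you multiplex or preamplify, the new primers may be forming dimers. Split the pool to find and redesign the offenders.

Before repeating the panel, run two validated assays individually on known genotypes and blanks, comparing current and fresh reagents, with and without any new primer pool. On a gel, a full-sized product in the blanks suggests contamination, while a shorter one suggests dimers.

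If fresh reagents also fail, try another instrument and check the calibration. Discard this run's calls, and resume once controls separate and blanks stay near the origin.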